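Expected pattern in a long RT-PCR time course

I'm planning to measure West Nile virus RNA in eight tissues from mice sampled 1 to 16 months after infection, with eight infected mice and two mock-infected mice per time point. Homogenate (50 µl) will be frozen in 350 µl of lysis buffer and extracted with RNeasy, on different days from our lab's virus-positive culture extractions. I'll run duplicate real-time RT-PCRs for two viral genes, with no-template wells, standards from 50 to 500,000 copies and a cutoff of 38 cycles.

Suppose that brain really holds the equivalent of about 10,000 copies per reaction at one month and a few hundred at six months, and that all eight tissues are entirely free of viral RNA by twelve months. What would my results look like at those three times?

Real-time RT-PCR reports the cycle at which product crosses a threshold, and with good efficiency each tenfold drop in template delays that by about 3.3 cycles. Absolute values depend on the assay, but if your 50-copy standard crosses at roughly cycle 34, the 500,000-copy standard will cross at about 21. Your cutoff of 38 would then correspond to just a few copies.

That sensitivity makes it reasonable to ask whether stray RNA could make clean tissues look persistently positive. The richest source, your cultures, is extracted on other days. A brain giving 10,000 copies per reaction is a modest source: transferring a thousandth of it, a substantial handling error, would add only about ten copies. To mimic persistence, such transfers would have to recur across animals, register in both genes and both duplicates, and somehow spare the mock tissues and no-template wells. That is unlikely, so it doesn't change the prediction.

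At one month, brain should be clearly positive for both genes, at roughly cycle 26 to 27 on the scale above, with close duplicates and estimates around 10,000 copies.

At six months, brain should still be positive for both genes, about five cycles later, at roughly 31 to 32. A few hundred copies lies within your standard curve and well clear of the cutoff, so it should be quantifiable, with slightly more scatter. Your assumptions don't specify what the other seven tissues would show at these two times.

At twelve months, all eight tissues should give no amplification before cycle 38, just like the mocks and no-template wells, while the standards amplify normally. An occasional lone late well that fails to repeat would not alter that reading. You would see a roughly thirtyfold fall in brain between one and six months, followed by undetectable viral RNA at a year.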